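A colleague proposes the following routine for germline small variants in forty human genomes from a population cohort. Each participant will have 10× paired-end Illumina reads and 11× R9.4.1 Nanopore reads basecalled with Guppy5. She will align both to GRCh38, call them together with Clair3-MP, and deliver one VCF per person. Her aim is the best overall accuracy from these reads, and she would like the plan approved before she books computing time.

The Illumina coverage is only 10×, which favors this plan. Clair3-MP falls behind Illumina-only Clair3 when shallow R9.4.1 reads are added to short reads that are already adequate, around 20× to 30×. With short reads as sparse as hers, joint calling wins overall, even with this little Nanopore.

Since results vary among labs, her pipeline validation should compare joint and single-platform calls on a held-out truth chromosome at these depths, with SNPs and indels scored separately. The plan is approved, and she should book the time for joint calling.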